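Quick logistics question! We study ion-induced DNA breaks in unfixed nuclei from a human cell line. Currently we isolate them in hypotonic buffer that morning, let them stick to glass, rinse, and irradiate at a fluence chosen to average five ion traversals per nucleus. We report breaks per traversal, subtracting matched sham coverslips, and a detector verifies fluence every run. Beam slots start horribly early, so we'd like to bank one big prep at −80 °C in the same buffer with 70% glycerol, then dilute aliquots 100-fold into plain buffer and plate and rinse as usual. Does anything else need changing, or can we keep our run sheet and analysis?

Your detector counts ions per unit area. It does not count traversals per nucleus, which you get by multiplying that fluence by the area each nucleus presents to the beam. The five on your run sheet, and therefore the denominator of your result, depends on the footprint of a fresh nucleus stuck to glass. Keeping the sheet assumes that a banked nucleus has the same footprint.

It may not. Hypotonically isolated nuclei are swollen, and their size responds to their surroundings. Concentrated glycerol, cold storage and abrupt dilution could change both their volume and how far they flatten on the coverslip. They might recover fully in plain buffer, but nothing in your routine would tell you. A diameter just 20% smaller gives 36% less area, so five traversals become 3.2 while the detector reads exactly as it should. Dividing by five would then understate breaks per traversal by 36%.

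The more obvious worries are better covered. Glycerol scavenges the radicals responsible for many breaks, and your dilution still leaves 0.7%, roughly 0.1 molar, which would matter if you irradiated in it. But you plate and rinse afterwards, and glycerol leaves nuclei readily, so a normal thorough rinse should take it far lower. Storage may add background breaks, but shams from the same thawed aliquot will subtract those and reveal whether the background has become troublesome. Shams cannot correct the traversal count, because they receive no ions.

So before banking the big prep, take a small one through freezing, dilution, plating and rinsing, and compare its projected nuclear areas with fresh ones. Image them wet and unfixed, at the point when they would meet the beam, which costs no beam time. If the mean areas agree, bank the prep and keep the run sheet and analysis. If they differ, set the fluence to five divided by the new mean area and use that area in the analysis, treating banked nuclei as a separate series, since each ion now crosses a different amount of DNA.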